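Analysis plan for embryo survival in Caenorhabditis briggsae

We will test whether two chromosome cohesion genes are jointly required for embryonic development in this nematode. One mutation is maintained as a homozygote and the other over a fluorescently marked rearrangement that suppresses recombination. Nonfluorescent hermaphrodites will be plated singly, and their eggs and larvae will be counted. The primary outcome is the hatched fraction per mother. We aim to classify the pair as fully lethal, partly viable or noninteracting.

Zero hatching from this stock alone will not qualify as full lethality. A parental balancer may influence offspring that lack it, and additional broods would share that bias. Evidence for this comes from a few C. elegans genotypes, so we will test whether it applies here. We will rederive the double mutant with a different balancer, preferably over the other locus, or by genotyping offspring of unbalanced heterozygotes. Full lethality will require zero hatching by both routes. If they disagree, we will report both and favor the result supported by balancer-free propagation and a second allele.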